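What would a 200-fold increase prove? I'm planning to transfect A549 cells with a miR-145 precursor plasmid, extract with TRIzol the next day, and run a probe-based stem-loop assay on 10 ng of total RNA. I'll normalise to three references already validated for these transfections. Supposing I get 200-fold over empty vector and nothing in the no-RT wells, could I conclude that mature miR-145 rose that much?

Best answer: A shifting reference is the usual objection, but your three validated ones take care of it.

Look instead at what your negative control can establish. Removing a step tests for impostors that bypass it. An impostor that passes through the step along with the real target disappears from the control, yet remains in every complete reaction.

You have a candidate in the plasmid, which contains the miR-145 sequence and survives TRIzol extraction. Your 200-fold could be nearly all miRNA or substantially plasmid. You would risk overstating the dose, and perhaps deciding that a gene resists miR-145 when the cells made very little.

So no, you couldn't. Stem-loop assays can pick up DNA encoding the precursor despite the probe, and most of that signal needs the RT step, probably because reverse transcriptase accepts DNA as a template.

Split your RNA. Treat one part with DNase I (4 units per 5 µg, 37°C for an hour, then 75°C for 10 minutes) and mock-treat the other. Reverse transcribe both. With ΔCt as target minus reference, inflation is about 2^(ΔCt treated − ΔCt mock), so a three-cycle shift would mean eightfold. Calculate your overexpression from the treated samples.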